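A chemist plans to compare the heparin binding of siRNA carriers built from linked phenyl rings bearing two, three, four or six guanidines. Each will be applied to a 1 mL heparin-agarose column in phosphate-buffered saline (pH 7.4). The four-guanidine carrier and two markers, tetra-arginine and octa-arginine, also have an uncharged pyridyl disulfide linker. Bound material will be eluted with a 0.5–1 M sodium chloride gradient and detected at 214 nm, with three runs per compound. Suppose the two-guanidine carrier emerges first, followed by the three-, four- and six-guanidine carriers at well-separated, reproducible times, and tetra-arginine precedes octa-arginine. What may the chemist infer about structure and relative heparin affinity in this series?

Heparin is densely sulfated, and guanidines are protonated at pH 7.4. Binding is therefore mainly through ion pairing and hydrogen bonding, and a compound that needs more salt to elute binds more strongly.

Could the pyridyl disulfide on the four-guanidine carrier be responsible for its position? It would have to contribute about as much binding as a guanidine, yet it is small and uncharged, and offers little attraction to such a hydrophilic polyanion. Any minor shift is very unlikely to reorder well-separated peaks. Moreover, the two-, three- and six-guanidine carriers establish the trend without the linker, and the four-guanidine carrier falls just where that trend predicts. Both arginine markers carry the linker, so it cannot explain their order, which independently follows guanidine number.

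The chemist may infer that relative heparin affinity rises with the number of guanidines on this scaffold, in the order two < three < four < six, and that octa-arginine likewise binds more strongly than tetra-arginine, as expected for multivalent electrostatic binding.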